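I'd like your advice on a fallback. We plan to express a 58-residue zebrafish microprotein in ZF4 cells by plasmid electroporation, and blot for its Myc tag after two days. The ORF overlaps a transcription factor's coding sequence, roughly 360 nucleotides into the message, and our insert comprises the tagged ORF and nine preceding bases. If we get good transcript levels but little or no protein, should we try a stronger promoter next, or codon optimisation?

Both fallbacks take it for granted that ribosomes will still begin at a start codon transplanted with only its nearest neighbours. Yet initiation can depend on a much longer stretch of the original message. When that stretch is missing, ribosomes can travel past the start, leaving plenty of RNA and very little product. The reason has not been established.

Your insert omits about 350 native bases. If they matter, a stronger promoter would supply more of a poorly used message, and better codons would improve a frame that few ribosomes enter. You could spend a month on both and abandon a real protein. I know of evidence for just one human gene, so for fish take this as a possibility to test.

I would restore the leader first, since native upstream sequence can boost an internal ORF enough to overcome any AUGs that come with it. Clone everything from the relevant transcript's 5′ end, and make a second copy with the upstream AUGs mutated. Electroporate these alongside the original, with the same tag and 3′ sequence, and compare protein and mRNA. More protein from similar amounts of RNA would implicate the leader. Don't screen them in lysate, where the order can flip, or as synthetic mRNA, where the difference can be smaller. If a band appears, make sure that it vanishes when you mutate the microprotein's start codon.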